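Dear colleague,

Living cultures and tissues keep changing while we wait, and can erase what we hoped to find.

Low oxygen suppresses interferon production by natural killer cells in mixed blood cultures at three days. After a week the difference is reversed, probably because the control cells have divided and lost output. A late measurement hides the early suppression.

Likewise, switch off a gene that mouse sperm precursors need, and its protein can go within days. The deficient cells then die, leaving mostly those that escaped deletion. Someone who waits longer for a better knockout collects a worse one.

In both, extra time costs you the result. Now to your question.

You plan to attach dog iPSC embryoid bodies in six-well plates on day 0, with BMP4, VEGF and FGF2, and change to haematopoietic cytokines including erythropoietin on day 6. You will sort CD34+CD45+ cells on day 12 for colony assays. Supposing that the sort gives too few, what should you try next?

You would be judging a changing population from one late look, and such a look cannot distinguish what never appeared from what has already gone. Your progenitors correspond to the deficient sperm precursors, although nobody knows whether they go by dying or by some other route. A poor sort could persuade you to abandon a working protocol, or to culture for longer still.

Go earlier. In this system CD34+CD45+ cells are most evident on days 6–7, when round cells first detach and the cytokines have only just gone in. They can vanish by day 9, while floating cells keep increasing. Because this timing rests on little evidence across lines, stain yours daily on days 5–9, testing floating and adherent cells separately. Multiply viable cells per well by the double-positive fraction to compare yields. Expect to sort on day 7, and add wells if you still need more.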